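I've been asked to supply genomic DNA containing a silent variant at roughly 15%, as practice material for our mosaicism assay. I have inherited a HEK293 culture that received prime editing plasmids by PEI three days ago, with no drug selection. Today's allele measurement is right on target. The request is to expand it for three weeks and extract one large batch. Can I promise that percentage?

I shouldn't, because it will probably drop. My edited cells likely got the heaviest transfection dose, and their neighbors can outgrow them however harmless the variant is. That mechanism isn't proven, so I'll genotype at three-day intervals and quote only the settled value. Checking fitness would mean mixing isolated, fully recovered edited and unedited cells equally and watching for twelve days. If I fall short, I'll repeat with a milder reagent. My fallback is a selectable integrated editor, using CAG since CMV can underperform there. Should editing stay weak, I'll verify editor expression before ordering guides.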